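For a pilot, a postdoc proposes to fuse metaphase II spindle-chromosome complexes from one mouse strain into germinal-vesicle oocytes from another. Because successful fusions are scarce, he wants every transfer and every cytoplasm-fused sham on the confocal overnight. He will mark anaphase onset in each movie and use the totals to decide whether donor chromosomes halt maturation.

The allocation needs changing, even with few cells. Most mouse oocytes fused this way fail to reach anaphase during confocal time-lapse recording, but omitting the recording removes the block. His totals could therefore suggest an arrest that the transfer alone does not cause, and filmed shams offer no guarantee because their sensitivity may differ.

He should reserve part of both reporter-injected groups for incubator culture in every batch, then score their polar bodies alongside those of the imaged cells. Approve the pilot with that change, and make the unfilmed comparison its primary outcome.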